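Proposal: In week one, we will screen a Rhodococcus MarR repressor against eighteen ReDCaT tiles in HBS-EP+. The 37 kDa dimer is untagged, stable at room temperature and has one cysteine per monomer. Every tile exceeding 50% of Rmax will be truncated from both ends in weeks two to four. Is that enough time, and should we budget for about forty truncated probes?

Review: The schedule depends on a threshold that assumes a fixed mass for the binder. Where binders can fasten to one another, that assumption fails, and sparsely occupied targets can appear full.

With no reductant present, your cysteine may allow this. A single one can make an oxidized MarR repressor respond strongly across all tiles, probably by forming disulfide-linked multimers. All eighteen could pass, exhausting your budget without revealing an operator.

Specify fresh 1 mM DTT in running and dilution buffers from week one, and screen at 10, 100 and 1,000 nM alongside an unrelated probe. Treat values well above 100% of Rmax as a sign of multimers or multiple sites. Reserve a day to retest with pre-reduced protein if binding is uniform, ahead of any dilution, salt or competitor trials. Order truncations only once a few tiles stand out under reducing conditions.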